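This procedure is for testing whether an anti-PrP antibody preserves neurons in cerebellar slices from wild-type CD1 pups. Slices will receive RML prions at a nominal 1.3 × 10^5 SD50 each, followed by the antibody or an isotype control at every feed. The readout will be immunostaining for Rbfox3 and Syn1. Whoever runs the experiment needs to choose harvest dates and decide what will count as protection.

Neuronal and synaptic staining in these slices drops detectably only around day 140, although prion load plateaus near day 77. The likeliest reason is that prions multiply at roughly their pace in living mice and degeneration follows weeks behind the plateau.

1. Titrate the inoculum, because the nominal dose is uncertain.
2. Pilot two preparations with untreated infected slices, age-matched slices given uninfected brain homogenate, and infected slices given a known anti-prion compound. These separate disease from ageing and test whether rescue is detectable.
3. Harvest on days 84, 112, 140 and 168, with most replicates at the last two. Stopping at six to twelve weeks leaves no detectable loss for an antibody to prevent.
4. Measure the area stained for each marker in the granule layer, averaging three fields per slice. Do not wait for a glial warning, since Iba1 rises later and Gfap does not respond.
5. Unless the pilot shows earlier loss, try the antibody comparison at days 140–168, with day 168 primary. Score protection only if untreated infected slices have lost signal against uninfected controls.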